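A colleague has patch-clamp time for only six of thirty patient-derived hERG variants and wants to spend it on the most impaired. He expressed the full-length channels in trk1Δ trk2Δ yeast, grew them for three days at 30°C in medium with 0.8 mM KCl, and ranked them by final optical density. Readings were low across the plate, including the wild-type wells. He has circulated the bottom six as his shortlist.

The shortlist should wait, because this ranking probably reflects inoculum differences and noise. hERG lowers the cells' potassium requirement only modestly, and 0.8 mM is too little even for the normal channel. Selection needs to sit just under the level at which the host grows unaided.

He should test wild type and empty vector in his own medium at 0, 1, 2, 5, 7.5, 10, 15, 20, 30 and 100 mM KCl. After pregrowth at 100 mM and thorough washing, he should inoculate inducing medium at pH 6.0 to OD 0.05 and record for four to five days at room temperature. Growth rate is the slope of ln(blank-corrected OD) against time. The right concentration gives the largest repeatable rate difference with empty vector nearly flat.

That will probably be 5–10 mM, although laboratories have had mixed results and he must confirm it. He can then rerank the variants, setting aside any that grow poorly at 100 mM. Discrimination among patient variants is not established, so a known inactive allele should be included before he commits recording time.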